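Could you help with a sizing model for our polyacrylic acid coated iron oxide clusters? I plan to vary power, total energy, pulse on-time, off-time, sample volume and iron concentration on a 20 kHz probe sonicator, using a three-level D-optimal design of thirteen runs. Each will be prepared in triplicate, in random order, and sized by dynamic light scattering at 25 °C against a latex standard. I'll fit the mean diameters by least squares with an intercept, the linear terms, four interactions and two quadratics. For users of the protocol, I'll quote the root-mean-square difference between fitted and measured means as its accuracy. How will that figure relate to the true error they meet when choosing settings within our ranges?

Your figure will be zero, apart from rounding, and will understate the error users meet by an amount it cannot reveal.

The model has thirteen coefficients: one intercept, six linear terms, four interactions and two quadratics. You also have thirteen distinct settings. Provided the design can estimate all the terms, least squares will pass exactly through every mean, even if the diameters are pure noise. Triplicates make those means more precise, but they add no new settings, so there are no degrees of freedom left to test lack of fit.

Users will encounter preparation and measurement scatter, uncertainty in the coefficients, and bias from any curvature or interactions you omitted. Your replicates estimate the first of these with 26 degrees of freedom. If their standard deviation is s, a single new preparation at a tested setting will have a prediction error of roughly 1.15s. Elsewhere the error could be considerably larger, and these data cannot tell you how much model bias contributes. Leaving out one setting at a time will not help, because twelve settings cannot determine thirteen coefficients.

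Add roughly six to ten distinct settings to the design, including a centre point, so that lack of fit can be tested. Then fix the model, prepare about ten further settings spread across your ranges, and quote the root-mean-square error of its predictions for those individual preparations. Report the replicate scatter separately as repeatability.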